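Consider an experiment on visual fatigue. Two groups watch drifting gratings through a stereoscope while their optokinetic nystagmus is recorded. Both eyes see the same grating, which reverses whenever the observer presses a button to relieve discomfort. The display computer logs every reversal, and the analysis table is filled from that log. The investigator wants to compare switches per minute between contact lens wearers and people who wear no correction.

Switch rates need calibration when they are inferred from eye movements, because missed and spurious detections can draw high and low rates together. Here the switches are physical events counted by the computer that produced them, so no detector stands between event and count.

The ordinary analysis is therefore appropriate. Divide each observer's logged reversals by viewing time, average within groups, and report the difference with a confidence interval. Use Welch's t test if the rates are reasonably well behaved. The difference can be taken as measured.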